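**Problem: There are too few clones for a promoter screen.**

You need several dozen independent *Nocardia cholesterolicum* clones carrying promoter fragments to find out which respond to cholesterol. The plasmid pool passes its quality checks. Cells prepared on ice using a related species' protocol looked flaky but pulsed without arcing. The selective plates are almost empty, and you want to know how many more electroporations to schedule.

Fix dispersion before scaling up, or you may just repeat the failure. Those flakes suggest clumping, which cold washes can provoke in this organism and which probably keeps DNA from cells. Prepare a fresh batch with three water washes and one 10% glycerol wash, all at room temperature, inspecting each resuspension. Chill only the finished cells and pulse immediately. Size the screen from that yield, which may remain modest. Support is limited to one strain, so verify the benefit by washing half a culture cold, with equal final density and chilling.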